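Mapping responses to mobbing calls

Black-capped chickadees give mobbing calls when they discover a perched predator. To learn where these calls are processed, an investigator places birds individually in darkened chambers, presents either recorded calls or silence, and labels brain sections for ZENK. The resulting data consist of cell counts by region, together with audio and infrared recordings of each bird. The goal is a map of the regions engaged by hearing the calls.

A stimulus that rouses an animal produces gene expression related to both perception and action. Hopping alone induces ZENK in the anterior striatum, somatosensory areas and tissue adjoining the song nuclei. Neither darkness nor the removal of vocalizing birds eliminates this contribution, so stillness must be measured and made a condition of inclusion.

Begin with a behavioral pilot. Divide the required group size by the proportion of birds remaining awake, quiet and still. If one third qualify, six usable listeners require about eighteen birds. Exclusion rates are too poorly known to borrow from another species.

In the main experiment, score hops, steps and wing movements blind, from an hour before onset to the end. Fix a common ceiling from resting controls before inspecting tissue. The auditory map comprises regions where listeners below that ceiling exceed controls below it. State the number excluded, because selection may favor weak responders.

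Active birds form their own comparison group. Expression unique to them may reflect motor commands or bodily feedback. They belong in the primary analysis when the question concerns the entire mobbing response, behavior included.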